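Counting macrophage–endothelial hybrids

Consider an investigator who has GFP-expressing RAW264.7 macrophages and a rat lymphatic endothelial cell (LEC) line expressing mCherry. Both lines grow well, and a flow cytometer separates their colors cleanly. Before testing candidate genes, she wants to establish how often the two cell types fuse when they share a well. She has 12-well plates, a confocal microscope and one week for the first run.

The medium largely decides the outcome. Keeping the cells well fed in 10% fetal bovine serum (FBS) leaves almost no hybrids, whereas withdrawing serum can make roughly a third of LEC-labeled cells double-positive. Serum should therefore be used only for attachment.

Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% FBS, adjusting the density so that cells touch. The next morning, wash three times with calcium- and magnesium-free DPBS. Add low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free bovine serum albumin, without serum or endothelial growth factors. Maintain this for five days, keeping parallel wells in 10% FBS as negative controls. Among live single cells, calculate 100 × double-positive cells / all mCherry-positive cells.

Macrophages that engulf starved, dying LECs also carry both colors. Monitor viability in starved monocultures, mix monocultures at harvest to establish background, and confirm that hybrids have multiple intact nuclei and both labels throughout the cytoplasm. The result describes fusion capacity under stress and does not give a rate in tissue.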